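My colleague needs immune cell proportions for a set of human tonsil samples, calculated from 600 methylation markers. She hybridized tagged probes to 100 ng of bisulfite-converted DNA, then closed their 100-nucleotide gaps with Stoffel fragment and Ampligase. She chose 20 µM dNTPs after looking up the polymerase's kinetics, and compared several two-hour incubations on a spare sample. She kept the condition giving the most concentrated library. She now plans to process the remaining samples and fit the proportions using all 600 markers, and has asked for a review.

She should hold the remaining samples, because nothing yet shows that her library contains the markers. Empty and chimeric circles amplify too, so her most concentrated library could be her least informative. Kinetics are also a poor guide here. With these enzymes on converted DNA, raising dNTPs can reduce the share of circles carrying inserts.

I recommend 5–50 nM dNTPs and 16 hours at 50 °C. Her maximum requirement, genome copies × targets × gap length, is about 3 fmol, against 125 fmol in 25 µL at 5 nM.

Because findings differ between laboratories, she should confirm this by sequencing her existing library beside full-panel reactions at 5, 50 and 500 nM, each filled overnight at 50 and 53 °C. She should identify those with high insert fractions and adopt the one covering the most markers, then deduplicate by tag and validate against an independent assay.

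Her analysis must also tolerate losing about half of an unbalanced panel. If the remaining markers cannot distinguish her cell types, she should consider multiplex amplicons.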